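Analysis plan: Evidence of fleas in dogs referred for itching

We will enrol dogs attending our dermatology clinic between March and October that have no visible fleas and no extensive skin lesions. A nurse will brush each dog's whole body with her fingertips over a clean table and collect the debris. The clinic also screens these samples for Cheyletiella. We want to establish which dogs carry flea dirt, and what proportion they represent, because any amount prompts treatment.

Primary outcome. A dog will count as positive if either wet blotting paper or microscopy shows any flea dirt, and as "not detected" only if both are negative. Relying on the mite slide alone could nearly halve our estimate, because sparse particles are easy to pass over in oil.

Measurement. Debris will be cleared of hair and bloody crusts and halved dry, however clean it looks. One half will receive three drops of water on white blotting paper. After ten minutes' drying, we will tap off the debris and record reddish halos. The other half will be mounted in liquid paraffin and scanned completely at ×40 total magnification for dark red, comma-shaped or round particles.

Calculation. The proportion positive will be (paper only + slide only + both) ÷ dogs tested.

Limitations. Evidence for paper's advantage is limited, so we will report all three counts. Without a reference standard, these indicate relative yield rather than sensitivity. Scarce particles may fall into one half by chance, and skin blood can mimic dirt, so paper-only dogs will be examined for scratches.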